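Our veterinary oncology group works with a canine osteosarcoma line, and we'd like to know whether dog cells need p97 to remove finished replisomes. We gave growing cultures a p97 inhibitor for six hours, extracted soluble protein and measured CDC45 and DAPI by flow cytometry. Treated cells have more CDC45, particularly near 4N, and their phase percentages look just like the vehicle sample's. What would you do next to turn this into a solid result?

I would first test whether the treated cells are advancing. In human lines, this length of p97 inhibition appears to stall every phase at once, so the percentages hold steady while cells go almost nowhere. A cell stuck late in S phase sits near 4N with CDC45 on unfinished forks, and can pass for a G2 cell that failed to unload it. The human evidence may not transfer to dogs, and arrest outside S phase rests on markers, so check your line at your dose.

1. Mark the replicating cells before treatment. Try 10 µM EdU for 20–30 minutes, and harvest one dish at the end of the pulse.
2. Remove the EdU thoroughly and give the remaining dishes inhibitor or vehicle.
3. Take samples after three and six hours, plus one when vehicle cells have finished replicating. Find that time in a pilot, since your line will have its own S-phase length.
4. Stain for EdU, DNA and phospho-histone H3, using an antibody that works in dog cells.
5. Gate on undivided EdU-positive singlets and compute position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Expect about 0.5 initially, and verify that vehicle cells head towards 1. The difference in advance between conditions is your key result. Record how many labelled cells reach 4N or return to G1 too, taking care not to count cells stuck in early S as daughters.
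6. Compare mitotic fractions, and give separate dishes EdU only at the end to assess synthesis. Both will fall if your cells respond like human ones.

Should treated cells match the controls in progress and synthesis, their extra G2 CDC45 supports a role for p97 in unloading. Should they lag, the signal may combine stalled and terminated replisomes, however tightly you gate on DNA. Then deplete canine LRR1 or UBXN7 and look for retention with undiminished EdU incorporation, which would give cleaner evidence for the unloading pathway.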